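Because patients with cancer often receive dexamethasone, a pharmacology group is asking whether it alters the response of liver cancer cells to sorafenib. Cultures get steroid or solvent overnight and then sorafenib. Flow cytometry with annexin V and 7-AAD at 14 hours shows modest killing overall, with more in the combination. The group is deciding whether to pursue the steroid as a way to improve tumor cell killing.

Two survival curves can change places, so the arm with more deaths early may hold more survivors later.

**1. Why might that happen with this combination?**

Sorafenib can promote ferroptosis in some cells, and that process depends on iron as well as antioxidant supply. In kidney tubular cells, dexamethasone cuts glutathione but also causes receptor-dependent ferritin accumulation and lowers labile iron. With erastin, the balance can swing from extra killing to protection in roughly eight hours. The evidence covers one renal line and may not apply to liver tumors, but trusting the 14-hour reading could mean pursuing a drug that ultimately shelters the cancer.

**2. What should the group calculate before deciding?**

It needs the direction of the effect at every stage. With one fixed pretreatment, it should collect cultures from the onset of killing until sorafenib alone has killed most cells. Within each replicate and collection, it divides the double-negative fraction for the combination by that for solvent plus sorafenib. A quotient below 1 indicates added killing, and one above 1 indicates protection. Only opposite effects, supported by a treatment-by-time interaction, demonstrate reversal. An area under the curve would blend them together.

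**3. Which controls make the answer believable?**

Ferrostatin-1 and deferoxamine should rescue the cells, since sorafenib also kills by other routes. LDH release and C11-BODIPY oxidation should corroborate late protection, and apparent recovery within an arm should prompt checks for proliferation or missing cells.

Both phases need glutathione, ferritin heavy chain and iron measurements, with a steroid-only arm. Cells receive 1 µM FerroOrange for 30 minutes without serum and are read straight away with no wash. Ferritin may climb before any benefit appears.

The group should also compare erastin, FINO2 and RSL3, although a null result with a GPX4 inhibitor cannot dismiss the effect. A dose series and receptor knockdown test the steroid's action, while ferritin knockdown or added iron tests the still correlative iron explanation.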